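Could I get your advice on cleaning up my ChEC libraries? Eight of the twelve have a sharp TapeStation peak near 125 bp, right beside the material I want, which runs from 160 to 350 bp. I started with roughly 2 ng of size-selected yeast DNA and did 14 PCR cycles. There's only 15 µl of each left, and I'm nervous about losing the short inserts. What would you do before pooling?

That peak is almost certainly adapter dimer, and I'd remove it with a 1.0x AMPure or SPRI bead cleanup. It's worth doing because dimers cluster efficiently and take more than their share of reads. Avoid the usual 0.8x, which would cost you much of the material near 160 bp.

Try your strongest affected library first. Bring it to 50 µl with 10 mM Tris pH 8 so the ratio is easier to pipette accurately, add 50 µl of well-mixed, room-temperature beads and bind for 5 to 10 minutes. Wash twice with fresh 80% ethanol, dry briefly without letting the pellet crack, and elute in 15 µl. Keep the supernatant until you've seen the trace, since you can recover lost fragments from it with more beads.

On the TapeStation, aim for dimer below about 1% by molarity, although a few percent is often workable if your facility agrees. If the short end has suffered, use 1.1x for the rest. If dimer remains, a second round usually helps, at some cost in yield. Then treat all twelve alike, including the four clean ones, so that size bias doesn't differ between samples. Requantify, ideally by qPCR, before pooling.

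If yields are low, pool first, balancing on molarity in the 160 to 350 bp region, and clean half the pool. If the dimer dominates or beads remove too many short inserts, run the pool on a 6 to 8% native polyacrylamide gel and cut from about 145 to 400 bp. That separates 125 from 160 bp much better than beads, but recovery is lower. Only reamplify if you fall short, using 3 or 4 cycles on individual libraries after the dimer is gone.

Next time, dilute the adapter further, typically 1:10 to 1:25 for 2 ng depending on the kit. Your 14 cycles were reasonable.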